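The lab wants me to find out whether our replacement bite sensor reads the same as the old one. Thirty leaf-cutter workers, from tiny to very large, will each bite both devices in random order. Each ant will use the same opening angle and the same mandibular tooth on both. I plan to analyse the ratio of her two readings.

Each reading arises from an ant's peak force multiplied by the fraction available at her jaw angle. That fraction can distort a force-mass exponent when different sizes bite at different angles, and then the choice of optimum matters.

Here, though, each ant is compared with herself at an identical angle. Whichever curve I chose, I would divide both readings by the same number, and it would cancel. I'll average the log ratios, calculate a confidence interval and limits of agreement, and compare the sensors without any angle model.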